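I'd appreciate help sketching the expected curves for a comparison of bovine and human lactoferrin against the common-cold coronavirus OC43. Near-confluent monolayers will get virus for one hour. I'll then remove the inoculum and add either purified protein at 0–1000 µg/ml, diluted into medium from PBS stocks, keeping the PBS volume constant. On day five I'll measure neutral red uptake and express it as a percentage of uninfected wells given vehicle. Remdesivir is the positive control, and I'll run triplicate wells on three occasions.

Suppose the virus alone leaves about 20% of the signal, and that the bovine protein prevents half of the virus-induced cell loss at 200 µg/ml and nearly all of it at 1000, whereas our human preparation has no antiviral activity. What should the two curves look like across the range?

I'll start with the scale. Virus alone leaves 20% of the signal, so there are 80 percentage points to recover. Preventing half of that loss gives 60%, and preventing nearly all of it gives close to 100%.

Neutral red protection assays are mostly used with small molecules, and they assume that the test substance neither kills cells nor changes how much dye each cell traps in its acidic lysosomes. Does a protein at 1000 µg/ml meet those conditions? If lactoferrin damaged the cells, the bovine curve would turn down at the top and the human curve would sink below 20%. But that dose is only about 12 µM of a protein that cultured cells generally tolerate well, and it is comparable to levels in human milk. Near-complete protection also leaves little room for bovine toxicity. Uninfected wells with the top dose of each preparation would confirm this, but I wouldn't draw a downturn.

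Could endocytosed lactoferrin alter dye uptake without killing anything? It would need to shift uptake by tens of percent to reshape these curves. It isn't a membrane-permeant weak base that accumulates in lysosomes and neutralises them, so I see no reason to expect an effect that large. The constant PBS volume also keeps dilution of the medium equal throughout.

So I'd start both curves at about 20%. The bovine curve rises through about 60% at 200 µg/ml and levels off at roughly 95–100% by 1000 µg/ml, looking sigmoidal on a logarithmic dose axis. Its EC50 is about 200 µg/ml, read at 60% on your scale. The human curve stays flat at about 20% across the whole range.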